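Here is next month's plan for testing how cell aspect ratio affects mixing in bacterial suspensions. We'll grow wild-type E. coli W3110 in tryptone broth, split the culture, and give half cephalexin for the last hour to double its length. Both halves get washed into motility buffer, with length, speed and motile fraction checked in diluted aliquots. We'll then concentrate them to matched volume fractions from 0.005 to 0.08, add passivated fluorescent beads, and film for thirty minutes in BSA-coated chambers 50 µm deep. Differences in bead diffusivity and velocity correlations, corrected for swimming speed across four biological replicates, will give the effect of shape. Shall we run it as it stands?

Cephalexin could alter swimming as well as length, but an hour's treatment generally leaves cells motile, and speed and motile fraction are being measured. Beads sticking to cells or walls should be limited by passivation and BSA. The 50 µm depth will constrain vortex size, but it is the same for both arms, so I can accept it as a condition of the result.

What bothers me more is that the cells are characterized dilute and filmed concentrated. Reading the difference as shape requires them to remain separate rods interacting through flow and collisions. Is that true of W3110? This K-12 strain carries flu, encoding antigen 43, a self-recognizing surface adhesin, and it can autoaggregate after growth in tryptone broth. Swimming promotes the encounters, and at volume fractions up to 0.08, thirty minutes is ample time for clumping. Washing will not remove the adhesin, and coating the chamber does nothing about adhesion between cells. A freshly diluted, pipetted aliquot could look perfect.

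Would clumping cancel between arms? I doubt it. Longer cells have different contact areas and, at matched volume fraction, about half the number density. Clusters would change both bead diffusivity and velocity correlations, so unequal aggregation could pass for a shape effect in all four replicates and survive the speed correction. Antigen 43 expression is phase variable, so I cannot be certain about this stock, but I consider the risk substantial.

Oxygen also escapes the dilute check. Dense suspensions can exhaust it quickly under glass, making the measured speeds the wrong ones to correct with.

I would not run it unchanged. I would use a flu deletion of W3110 for both arms, and first film a pilot at 0.08 in a gas-permeable chamber to confirm that both lengths stay dispersed and keep their speed for the full thirty minutes.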